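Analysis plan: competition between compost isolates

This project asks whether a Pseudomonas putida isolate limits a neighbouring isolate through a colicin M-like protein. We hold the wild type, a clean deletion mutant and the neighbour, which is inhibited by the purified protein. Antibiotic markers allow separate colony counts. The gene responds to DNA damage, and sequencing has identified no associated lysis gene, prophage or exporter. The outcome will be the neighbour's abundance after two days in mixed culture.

A competitor's colony count can reflect only the bacteriocin that has left the producing cells. For the related syringacin M, higher transcription is insufficient, probably because the protein stays inside. Drying releases it, and suppression emerges as the survivors regrow. Our primary test will therefore use drying and regrowth, since mitomycin C or UV alone could give a false negative.

1. We will wash overnight cultures, adjust them to OD600 0.01 and combine the neighbour 1:1 with either wild type or mutant.
2. We will spot 5 µL onto 6 mm paper discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂, then incubate for 16 hours at 28°C.
3. Discs will spend 4 hours at room temperature in an empty, open dish, sealed inside a container holding saturated MgCl₂ (about 33% relative humidity). Controls for both mixtures will stay undried.
4. Discs will move without rinsing to fresh overlay plates at 28°C until 48 hours after spotting.
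5. Both strains will be counted selectively at the endpoint, and from spare discs immediately before and after drying.

Within each treatment, suppression equals log10(neighbour CFU with mutant / neighbour CFU with wild type). We predict a positive value after drying and regrowth, and roughly zero without drying. A simple comparison of dried and undried discs would confuse bacteriocin activity with death from water loss.

As quality checks, drying should reduce producers roughly 100-fold, and wild type and mutant should recover equally. If mortality is very different, we will first adjust the drying time. If suppression is absent, we will immunoblot cell-free washes of dried and undried discs for tagged protein.

This approach rests on one P. syringae strain pair and may not transfer to our isolates. Drying might also concentrate the protein or improve uptake, so counts alone will not establish the mechanism.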